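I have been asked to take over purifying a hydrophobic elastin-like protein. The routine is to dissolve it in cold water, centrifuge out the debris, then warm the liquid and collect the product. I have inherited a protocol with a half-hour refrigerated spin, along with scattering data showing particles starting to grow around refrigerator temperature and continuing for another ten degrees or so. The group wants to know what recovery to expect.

My spin sits at the very start of aggregation, so most product should stay suspended, with more sedimenting as the minutes pass. A simple soluble-or-insoluble prediction misses that. I'll pencil in two-thirds recovery for half an hour and four-fifths for two minutes. Those guesses may not transfer between proteins, so I'll spin timed aliquots and calculate loss as pellet product over total product, using gel bands corrected for volume and dilution. I'll adopt the shortest spin that removes the debris. Urea can wait, since 4 M could stop the warm collection from working.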